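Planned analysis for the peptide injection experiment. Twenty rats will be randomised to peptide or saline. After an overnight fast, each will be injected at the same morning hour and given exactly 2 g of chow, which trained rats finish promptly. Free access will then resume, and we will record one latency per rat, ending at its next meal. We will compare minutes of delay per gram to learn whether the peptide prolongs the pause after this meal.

Every rat eats the same 2 g on an essentially empty stomach. Minutes per gram misleads when meal sizes vary or earlier food remains, as in free feeding, where intervals should be regressed on reconstructed gut fullness. Here, the loads are already matched, and dividing by two merely rescales the latency.

We will therefore calculate the ratio as planned, compare groups with Welch's t-test, and report the difference with its 95% confidence interval. The conclusion will concern the total pause after this portion in fasted rats, and will make no claim about the mechanism.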